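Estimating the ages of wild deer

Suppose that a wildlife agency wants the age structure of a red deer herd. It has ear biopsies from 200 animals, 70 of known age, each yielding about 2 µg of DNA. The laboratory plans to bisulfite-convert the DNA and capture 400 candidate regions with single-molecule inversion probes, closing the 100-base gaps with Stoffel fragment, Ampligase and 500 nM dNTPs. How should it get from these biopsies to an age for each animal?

Each methylation reading begins when a probe binds on both sides of a target, is extended across the gap and is ligated into a circle. Some circles close with no insert and say nothing about methylation. An age model depends on reading the same CpGs well in every animal, so the capture must be settled first.

Generous nucleotide seems safe, but with these enzymes on converted DNA, 500 nM dNTPs can give a smaller share of insert-containing reads than 5–50 nM, and sometimes none. Laboratories differ in what they find, so begin with a pilot on spare deer DNA.

1. Combine 100 ng of converted DNA with 25 pM of each probe in 16 µL of 0.85× Ampligase buffer.
2. Incubate for 3 minutes at 98 °C, 30 minutes at 85 °C, an hour at 54 °C and an hour at 50 °C.
3. Bring to 25 µL with preheated mix, giving 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Use 50 nM dNTPs as the starting condition, alongside 5 and 500 nM, all in duplicate.
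4. Fill for 16 hours at 50 °C. A two-hour fill, 10 ng of DNA or capture at 57–60 °C each costs more than half of the best insert fraction.
5. Clean with 1.8× AMPure beads, digest with exonucleases I and III, amplify and sequence.
6. Score reads with under five bases between the arms as empty. At equal depth, compare insert fraction, unique on-target molecules and target coverage.

Adopt low dNTP if it wins, and keep 500 nM if that does as well. If only insert fraction improves, try size selection. If everything is poor, redesign the probes.

About half of an unbalanced panel may still miss 20 reads per target. Capture the whole herd under the chosen condition, and calculate methylation at the consistently covered CpGs. Then fit and cross-validate the model on the known-age deer, and apply it to the rest.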